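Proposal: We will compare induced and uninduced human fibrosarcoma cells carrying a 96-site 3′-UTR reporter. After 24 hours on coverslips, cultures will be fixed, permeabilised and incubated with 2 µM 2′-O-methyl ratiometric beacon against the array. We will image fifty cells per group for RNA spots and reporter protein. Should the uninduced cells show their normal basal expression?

Review: Giving every group the same label can produce a shared distortion, as when a genetic marker line apparently shortens the fly neurons it reveals. Indeed, electroporating these beacons into this line at 1.6 µM or more raises mRNA and protein, probably by stabilising the transcript. Live work therefore calls for the lowest plateau dose and a separate perturbation test.

That effect needs cells that are still making and degrading molecules. Yours will be fixed before they meet the probe, so it cannot increase their RNA or protein. Expect uninduced cells to reflect basal expression at fixation. Stain and image as proposed, with no dose reduction or extra control for altered expression.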